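Anyone fractionating ribosomes would assume that a ribosomal protein travels with its subunit. But splitting ribosomes with EDTA withdraws magnesium, which also loosens their RNA. The protein RPS10 comes away and stays near the top of the gradient, as though it had never belonged.

Immunologists meet something similar when they lift macrophages off plastic with Accutase. A long, warm digestion dims the surface marker CD11b, probably by cutting it, so the cells seem to have made less. In both cases, preparing the sample removes part of what we came to measure.

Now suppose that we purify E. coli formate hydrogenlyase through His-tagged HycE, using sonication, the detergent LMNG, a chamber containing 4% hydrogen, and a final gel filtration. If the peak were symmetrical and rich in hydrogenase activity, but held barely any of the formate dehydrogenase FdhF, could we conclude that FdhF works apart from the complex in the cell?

We would be inferring absence from what survives a separation, where weak attachments fail long before the sturdy core shows any trouble. Our purification corresponds to the EDTA or the digestion, and FdhF to the vanished marker. The handsome peak vouches only for the core, so we would underestimate association and might dismiss a real subunit.

The analogy cannot tell you which condition to change. For this enzyme it appears to be the atmosphere. Purification under hydrogen preserves activity but leaves only traces of FdhF, possibly because reducing the neighbouring subunit HycF weakens its grip. Air retains some FdhF, although it damages the nickel-iron site. So grow the cells fermentatively, work in air from lysis onward, and look for an 80 kDa band eluting with the Hyc subunits. Confirm it by mass spectrometry, expect partial occupancy, and report the association as that of the air-exposed complex.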